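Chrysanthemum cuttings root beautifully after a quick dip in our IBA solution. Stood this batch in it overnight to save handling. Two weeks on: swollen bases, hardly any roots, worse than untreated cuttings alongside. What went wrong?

The cuttings got an auxin overdose. A quick dip is typically 500 to 1,500 ppm IBA and works because very little gets in during those few seconds. Overnight, the stems keep drawing up solution as the leaves transpire. That much auxin stimulates cell division but suppresses root outgrowth, hence the swollen bases and poorer rooting than in untreated cuttings.

If your solution contains alcohol, the soak may also have injured the tissue and let rot in. Slice a few bases lengthwise to check. Firm, pale, swollen tissue points to excess auxin alone, while brown or mushy tissue means chemical burn or rot as well.

Discard any soft cuttings. The firm ones may root late as the auxin wears off, but where there is enough stem, I'd recut above the swelling and stick them in fresh medium without more hormone. Keep them humid and out of strong sun, with the medium at about 20 to 22 °C. Take replacements now if you have a deadline, since the rescued batch will probably be uneven.

For the next batch, go back to your usual dip and save handling by treating bundles of 20 to 25. Tap the bases level and dip the bottom 1 to 2 cm for three to five seconds. If you need to split the work over two days, keep the untreated cuttings bagged overnight at about 4 °C, then dip them just before sticking. Use fresh solution, as the lot they stood in may be contaminated or concentrated by evaporation.

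If a soak really suits your routine better, it needs to be far weaker. Try 10, 25 and 50 ppm of the water-soluble potassium salt of IBA on ten cuttings each, alongside your normal dip and a plain water soak. Keep them cool and shaded for a fixed time, because uptake rises in warm, dry air. Compare them at two weeks and use the lowest concentration that matches the dip.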